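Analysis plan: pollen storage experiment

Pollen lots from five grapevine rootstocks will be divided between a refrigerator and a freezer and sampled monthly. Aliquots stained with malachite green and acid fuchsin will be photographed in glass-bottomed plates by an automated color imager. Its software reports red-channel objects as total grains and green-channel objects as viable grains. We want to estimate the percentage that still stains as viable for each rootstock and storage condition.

Each channel will have its own lower area gate, calibrated on manually identified grains from all five rootstocks. The red gate will fall below the smallest aborted grain, and the green gate just below the smallest viable one. We will report 100 × green / red.

A common low gate could admit the small fuchsin-stained blobs, probably leaked cytoplasm, that accompany viable grains in some genotypes. Being detected only in green, they would inflate those rootstocks' values in every replicate well. We will verify the gates on this imager using overlays and hand counts for each rootstock.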